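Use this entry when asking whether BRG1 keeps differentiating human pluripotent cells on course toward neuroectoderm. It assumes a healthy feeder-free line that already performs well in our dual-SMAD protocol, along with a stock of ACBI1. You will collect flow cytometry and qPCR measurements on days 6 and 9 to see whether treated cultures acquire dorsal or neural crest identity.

1. Add 0.5 µM ACBI1 or matched DMSO 24 hours before induction. This step matters most: although degradation is fast, waiting until induction can give a false negative.
2. Verify BRG1 depletion and preserved OCT4 and NANOG on day 0, so you know the cells begin depleted and still express pluripotency factors.
3. Seed 200,000 cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632. Replace compound daily through day 9, because pretreatment alone does not yield crest.
4. Begin additional wells on days 0, 1, 2 and 3, treating until harvest, to isolate the effect of onset.
5. Withdraw compound from pretreated wells on those same days to isolate duration. Check for BRG1 recovery a day later. Crest generally needs dosing until day 2 or 3, while dorsal transcripts need less.
6. Measure PAX3 and MSX1, and gate NGFR-positive cells lacking both SOX2 and PAX6. PAX6 alone can conceal this minority.
7. Confirm by starting SMARCA4 knockdown 72 hours ahead of induction, since SMARCA2 and PBRM1 are also ACBI1 targets.
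8. Repeat steps 4 and 5 for any new line or protocol, because these timings derive from only one.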